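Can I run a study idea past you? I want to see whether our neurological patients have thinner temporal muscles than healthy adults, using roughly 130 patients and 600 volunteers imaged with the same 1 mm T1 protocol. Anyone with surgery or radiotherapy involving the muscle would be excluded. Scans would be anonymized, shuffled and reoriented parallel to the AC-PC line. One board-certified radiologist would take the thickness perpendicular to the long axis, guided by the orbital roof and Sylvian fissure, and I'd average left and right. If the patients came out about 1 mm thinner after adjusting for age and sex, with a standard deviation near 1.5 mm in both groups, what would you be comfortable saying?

I start with what differs between the groups besides being a patient. The protocol, orientation and reader are shared, age and sex are adjusted for, and muscles affected by surgery or radiotherapy are excluded. That leaves the judgement involved in choosing a slice and placing the edges.

Another radiologist might well read consistently thicker or thinner, perhaps by roughly half a millimetre. But one person reads both groups here, so that habit subtracts out, and shuffling spreads any drift across both. Random placement error, including that from 1 mm voxels, is already contained in the 1.5 mm standard deviation. The standard error of the difference is about 1.5 times the square root of (1/130 + 1/600), or 0.15 mm, so the observed gap is nearly seven standard errors.

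Would the reader's error really cancel, though? Anonymizing cannot hide a visible brain lesion, so some patients could be recognisable, and expectation might nudge the calipers. To create the whole result, that nudge would have to average a full voxel on both sides in every patient, or two voxels if only half were recognisable. With fixed landmarks and a muscle outlined by fat and bone, I find that implausible. Masking the brain once the slice is chosen would reduce any small remaining bias.

I would be comfortable saying that these patients have temporal muscles about 1 mm thinner on average than healthy adults of the same age and sex, with a 95% confidence interval of roughly 0.7 to 1.3 mm. That is about two-thirds of a standard deviation, a clear group difference with too much overlap to classify individuals. The absolute values may be somewhat specific to this reader, but the comparison stands. It would not by itself tell me whether disease, inactivity, nutrition or medication caused the thinning.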